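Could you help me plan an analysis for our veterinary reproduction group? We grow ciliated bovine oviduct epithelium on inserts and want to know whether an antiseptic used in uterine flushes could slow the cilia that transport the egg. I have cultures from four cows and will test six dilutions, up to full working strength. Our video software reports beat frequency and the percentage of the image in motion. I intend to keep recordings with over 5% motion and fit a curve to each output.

Working-strength antiseptic may kill these cultures, and your 5% rule would not reliably tell you. Motion percentage and frequency are calculated from the same pixel changes, and largely dead epithelium can score higher on both than living, impaired epithelium. Your strongest dilutions could then look deceptively safe. Build the plan around survival instead.

1. Gather health data from each insert you film. Take basolateral medium for lactate dehydrogenase (LDH), record the videos, wash, measure transepithelial resistance and finish with resazurin. Fix a representative set for histology.

2. Convert resazurin readings to percent viability with 100 × (sample − blank)/(vehicle − blank). Use vehicle inserts from the same cow and run.

3. Mark an insert as destroyed if its viability is low and you also find high LDH, a collapsed barrier or missing cells. Try 50% as the boundary, check it against pilot histology, and freeze it before the main experiment. Never drop an insert for resistance or LDH alone. Barriers can recover, and mild stress can raise resazurin signal, so weigh the assays together.

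4. Withhold destroyed inserts from both curves, even when their videos look convincing. This is the decision that most protects your result. Give them separate symbols and report them as cytotoxic at each dilution.

5. Keep low motion percentages from living inserts, because that is the impairment you are seeking. Use their frequencies only if motion exceeds your noise floor and you can see beating. Enter the rest as not quantifiable.

6. Should too few dilutions survive for a curve, report the highest no-effect and lowest effect concentrations.

7. Graph both outputs against viability and replay any high-dose upturn. Repeat the fits with boundaries of 30% and 70%, and with nothing removed. Compare your effect concentration with those from LDH and resistance, as steady frequency does not prove safety.

Those checks matter because the approach comes from limited airway work, and no cutoff has been validated.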